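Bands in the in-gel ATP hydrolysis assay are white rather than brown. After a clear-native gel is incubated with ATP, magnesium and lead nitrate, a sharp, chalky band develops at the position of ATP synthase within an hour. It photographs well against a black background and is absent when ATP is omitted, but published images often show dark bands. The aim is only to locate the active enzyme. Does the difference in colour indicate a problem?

No, white is the expected colour. Phosphate released from ATP precipitates with lead as white lead phosphate. A sharp band at the expected position that disappears without ATP is just what you need to locate the enzyme.

Published dark bands have usually either been treated with ammonium sulfide, which converts the deposit to brownish black lead sulfide, or been shown as an inverted image. Your photograph against black is equally valid, and you can invert it provided the legend says so.

To keep a record, stop the reaction while the band is still sharp with 50% methanol for about 30 minutes, then rinse in water and image. Avoid acidic fixatives and photograph before Coomassie staining, because acid dissolves the precipitate. If you want to recover active enzyme, use the stained lane as a guide to cut an adjacent untreated one, aligning them before methanol shrinks the gel.

Should a faint band ever need more contrast, wash out the free lead thoroughly and dip the gel briefly in about 1% ammonium sulfide in a fume hood, collecting the liquids as hazardous waste. Your present bands do not need it.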